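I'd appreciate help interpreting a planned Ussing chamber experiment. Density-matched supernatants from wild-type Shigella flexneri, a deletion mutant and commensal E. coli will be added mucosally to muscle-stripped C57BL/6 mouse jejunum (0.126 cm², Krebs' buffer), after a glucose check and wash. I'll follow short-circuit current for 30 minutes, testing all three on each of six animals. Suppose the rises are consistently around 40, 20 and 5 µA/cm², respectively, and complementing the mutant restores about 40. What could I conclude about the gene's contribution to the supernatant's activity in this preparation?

Let's follow the tissue. It is excised, stripped and mounted, then meets glucose, which drives sodium uptake and shows that the epithelium is working. We wash that away and add supernatant. Jejunum deteriorates outside the animal, but oxygenated, warm Krebs' buffer normally supports it through a 30-minute recording. For fatigue or leftover glucose to explain our result, it would have to affect the mutant's chambers selectively in animal after animal, while sparing the complemented strain's. That is unlikely.

Next, the enterocytes meet the bacterial products. Might mouse cells respond differently from rabbit cells, which are often used for these toxins? They might, and that would matter if we saw no response or wanted to extrapolate between species. Here, though, wild type gives eight times the commensal response, and we are asking about this very preparation. Nutrients in the spent broth could also drive current, but the commensal's 5 µA/cm² suggests that this shared background is small, and complementation ties the difference to the gene.

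So we can conclude that the gene is needed for roughly half of the supernatant's current response in mouse jejunum. Deletion removes 20 of 40 µA/cm², or about 57% of the 35 above the commensal background, and restoration argues strongly against polarity or an unrelated mutation. The remaining 15 above background points to other Shigella factors. That fraction describes the response at this dose, and it leaves open whether the gene's product acts directly or helps another factor to be made or released.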